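Different cell types share genes, and no validation examines them all. A zebrafish pacemaker reporter, for instance, also marks the heart's covering. In certain mutants those covering cells pile up on the atrium, and you see a broad patch of apparent pacemaker where none exists.

Or take the surface profile used to purify glial progenitors from spinal cord. In embryonic rat dorsal forebrain, neurons wear it too, and fill most of your tube. Both times, strangers are counted under the target's name.

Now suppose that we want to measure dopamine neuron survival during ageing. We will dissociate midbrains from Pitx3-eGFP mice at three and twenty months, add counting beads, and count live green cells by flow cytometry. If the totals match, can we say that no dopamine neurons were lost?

Once more, one signal defines the count, so bystanders can prop it up. Our counterparts of the covering cells and forebrain neurons are green neurons with little dopamine transporter. They could mask a real loss.

About half of these Pitx3-positive cells aren't dopaminergic at all. And although they form around a tenth of the labelled population in tissue, they can form most of what survives adult isolation. So we cannot say it. Add a Dat-Cre-driven red reporter to identify classical dopamine neurons, and validate it cell by cell. Then take your survival figures from sections at both ages, counting GFP, TH and Slc6a3 across the midbrain.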